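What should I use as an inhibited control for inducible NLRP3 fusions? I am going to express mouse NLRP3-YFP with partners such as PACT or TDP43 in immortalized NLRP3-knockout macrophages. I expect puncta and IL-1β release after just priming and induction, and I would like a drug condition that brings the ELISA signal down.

Most people reach for MCC950, but these clustered, trigger-free fusions show little or no response at up to 10 µM, despite an intact binding site. That does not establish that they bypass NACHT.

Oridonin (0.5–2.5 µM), CY-09 (1.56–6.25 µM) and RRx-001 (0.1–0.5 µM) do suppress them. Add one 30 minutes before LPS and inducer, collect about 11 hours later, and compare with the same construct given vehicle. Pick a dose that spares a trimerized pyrin domain, to guard against nonspecific effects, and make that your inhibited control.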